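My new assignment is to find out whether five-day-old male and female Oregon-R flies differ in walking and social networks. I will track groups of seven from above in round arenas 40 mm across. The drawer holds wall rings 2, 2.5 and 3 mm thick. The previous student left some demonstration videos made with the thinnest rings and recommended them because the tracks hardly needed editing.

A quick comparison in those rings could credit sex with differences caused by the lid. At 2 mm, flies still walk, but they wind more and meet fewer partners. The locomotor distortion is roughly half again as large in females, probably because of their size, so matching arenas will not cancel it.

I will use the 3 mm rings for both sexes. The middle size tempts me, but I have no grounds for calling it harmless, and fewer swaps would buy me little. Each arena will hold one sex, and each video will count once, as an average over its flies. I will edit a few videos to check that my metrics, particularly the network ones, tolerate swaps.

I will also split edge from centre where the wall's occupancy peak ends, because whole-arena figures can miss central effects. Group size and even visible lighting will stay fixed.

The evidence does not show that 3 mm is ideal. If our females are unusually large, I will first pilot both sexes at two heights.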